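A treatment looks weak when the untreated sample is already receiving its equivalent.

In leaves, a DNA element that depends on methylation can ignore an enzyme sent to methylate it. The plant has probably done the job first, so the informative test is to take methylation away and watch the reporter dim.

In bacterial cultures, casamino acids, a nutrient supplement, can carry iron into cells. An added iron carrier then improves growth very little, even if the bacteria use it well. Both baselines conceal the input under study.

**Example request**

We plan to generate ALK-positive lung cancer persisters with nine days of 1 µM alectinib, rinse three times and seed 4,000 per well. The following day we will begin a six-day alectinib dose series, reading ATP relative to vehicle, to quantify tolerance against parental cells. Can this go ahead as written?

The zero-dose wells have a history of exposure to the very agent being titrated. Any effect that persists is built into the reference and vanishes from the comparison. These wells match the premethylated DNA or supplemented broth, and fresh alectinib is the redundant addition. Tolerance may be overstated: if the vehicle signal were lowered by 30%, a true viability of 60% would read as 86%.

One day without alectinib is not a drug holiday. ALK phosphorylation is still suppressed, perhaps by retained drug, although it recovers by day 15. There is no ingredient left to omit, and tolerance fades with waiting, so amend the plan:

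1. Sample washout days 0, 1, 3, 7 and 15.
2. Measure phospho/total ALK, r, including parental and on-drug cells. ERK and AKT cannot substitute, because bypass signalling restores them.
3. Calculate recovery as (r_washout − r_on-drug)/(r_parental − r_on-drug).
4. Rechallenge parental, on-drug, freshly washed and earliest-recovered cells.
5. Report change from time-zero counts alongside normalised viability.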